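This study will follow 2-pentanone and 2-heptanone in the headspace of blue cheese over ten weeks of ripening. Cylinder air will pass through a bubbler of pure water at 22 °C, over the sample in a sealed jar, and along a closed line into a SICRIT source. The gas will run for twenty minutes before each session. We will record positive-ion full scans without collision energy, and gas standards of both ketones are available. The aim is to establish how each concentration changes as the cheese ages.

Both ketones will be quantified from their protonated molecules, MH⁺, by ordinary external calibration.

That choice would fail if the gas reaching the discharge held only a few ppm of water. The main reagent ion can then be m/z 29, probably N₂H⁺, whose proton transfer releases roughly 320–350 kJ/mol and fragments small ketones almost completely. Here the whole carrier flow passes through water and has ample time to equilibrate. The proton donors will be H₃O⁺ and its hydrates, which release about 150 kJ/mol at most and leave these ketones largely intact. No fragment-based calibration is needed.

The analysis will proceed as follows.

1. We will keep the flow, bubbler temperature, water level, jar temperature and source voltages constant across sessions.
2. Each session will begin with an empty-jar blank. Signals at m/z 37 and 55 in that blank will be assigned to water clusters.
3. We will extract m/z 87 for 2-pentanone and 115 for 2-heptanone. Their hydrates at 105 and 133 will serve as supporting ions.
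4. Five concentrations of each standard, spanning the expected range, will be delivered in the same humidified carrier. We will fit blank-subtracted intensity against concentration over the linear range.
5. Three portions of equal mass will be measured at each age. We will average each signal over one minute of its plateau and subtract the blank.
6. Concentration will be calculated as (net signal − intercept)/slope, multiplied by any dilution factor. Samples above the linear range will be diluted with the same carrier and measured again.
7. A mid-range standard will close each session to reveal drift.

We will plot the mean headspace concentration and its standard deviation against ripening time. Because isomers share an MH⁺ mass, the results will be reported as C5 and C7 carbonyl compounds, calibrated as the two named ketones.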